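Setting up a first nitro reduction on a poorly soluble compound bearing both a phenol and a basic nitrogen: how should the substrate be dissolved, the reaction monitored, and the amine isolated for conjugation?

I'd dissolve it with acetic acid and hydrogenate over Pd/C. Start with 100 mg, preferably as the free base, in 5 to 10 mL of methanol plus about 0.5 mL of acetic acid, adding water if needed. The acid also helps protect the aminophenol from oxidation. If it won't dissolve, use 2.2 equivalents of aqueous HCl (1.2 if it's already a salt), but check the product, since an electron-rich phenol ring may pick up chlorine despite the reducing conditions. How widely this happens is uncertain.

Put 10 to 20 mg of wet 10% Pd/C under nitrogen, add the solution, and stir hard under a hydrogen balloon, typically for 2 to 16 hours. If there's an aryl halide or alkene to preserve, use iron and acetic acid instead.

- Monitor by TLC on neutralized aliquots in dichloromethane/methanol/aqueous ammonia (85:14:1). Confirm by LC-MS, where the product is 30 mass units below starting material. A peak only 14 below suggests hydroxylamine, so keep going, adding fresh catalyst under nitrogen if it stalls. If chloride was present, look in positive mode for a 3:1 pair 34 and 36 above the product. Remove any of this chlorinated amine, since it can also couple.
- Purge with nitrogen, filter through Celite and rinse with aqueous methanol. Keep the cake wet because it can ignite.
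- With the catalyst removed, bring the total HCl to 2.2 equivalents. Evaporate below 40 °C, strip twice from ethanol and triturate with ether to get the dihydrochloride. Skip basic extraction, which loses these amphoteric products to water and oxidation.

Store portions dark under nitrogen at −20 °C. The salt can go straight into diazotization. For NHS ester coupling, neutralize it at the last moment and avoid Tris or glycine, which compete.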